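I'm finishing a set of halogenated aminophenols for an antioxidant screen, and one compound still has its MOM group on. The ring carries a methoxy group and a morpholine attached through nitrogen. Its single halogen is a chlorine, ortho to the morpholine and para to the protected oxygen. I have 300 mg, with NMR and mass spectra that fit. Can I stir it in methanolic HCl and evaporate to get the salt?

Yes, go ahead. HCl causes halogen scrambling when a very electron-rich ring carries bromine in that position, since the bromine can be lost or exchanged for chlorine. That is when you would generate HBr from acetyl bromide instead. Your compound has no bromine to lose, and HCl already matches its ring halogen. Stir it in methanolic HCl at room temperature until the starting material is consumed, then evaporate to the hydrochloride. Run your normal NMR and LC-MS, and establish the salt composition before weighing out screening samples.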